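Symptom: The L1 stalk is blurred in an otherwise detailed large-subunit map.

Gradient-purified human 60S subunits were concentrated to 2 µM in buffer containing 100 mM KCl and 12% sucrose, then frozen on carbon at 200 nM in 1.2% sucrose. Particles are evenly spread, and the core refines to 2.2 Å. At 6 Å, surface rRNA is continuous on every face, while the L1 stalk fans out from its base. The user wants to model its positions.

Likely cause: The stalk is moving about its hinge.

Weak outer density can reflect preparation damage when free subunits have been stripped of sucrose during concentration or freezing. Warning signs include clumping and the loss of several features on one face. This sample kept suitable amounts of sucrose at both stages, and its dispersion and remaining surface look healthy. The L1 stalk stays mobile in well-preserved subunits, so proceed with ordinary heterogeneity analysis on the existing data.

Action:

1. Make a soft mask wide enough to cover the full sweep of the stalk.
2. Run focused 3D classification without alignment, using the consensus orientations. Subtract the core signal if separation is poor.
3. Refine each well-populated class and filter it to its local resolution.
4. Fit the stalk as a rigid body wherever the density supports it, leaving unresolved parts unmodelled.
5. Repeat with a different number of classes to see whether similar positions recur.

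Expect the stalk to remain less sharp than the core. If the classes form a continuum, report a range of motion.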